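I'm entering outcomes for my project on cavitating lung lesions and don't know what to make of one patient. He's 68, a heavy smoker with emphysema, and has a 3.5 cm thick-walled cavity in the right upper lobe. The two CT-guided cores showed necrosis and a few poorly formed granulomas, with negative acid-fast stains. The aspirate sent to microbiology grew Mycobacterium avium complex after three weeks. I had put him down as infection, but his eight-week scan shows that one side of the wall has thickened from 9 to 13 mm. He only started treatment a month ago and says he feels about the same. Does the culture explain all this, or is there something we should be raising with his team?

The culture does not safely explain it all, and I would raise possible coexisting lung cancer with his team this week. Focal thickening of a cavity wall in a 68-year-old heavy smoker is concerning, particularly for squamous carcinoma, and two largely necrotic cores cannot exclude it.

The MAC is probably real, given the granulomas and growth from the lesion itself, and negative acid-fast stains are common. Infection alone could still be responsible, since it responds slowly and a month is too early to judge treatment. However, MAC and cancer can coexist, and granulomas also occur beside tumors. Chronic pulmonary aspergillosis is the other possibility worth checking.

I would ask the team to consider the following:

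1. Have a chest radiologist compare the scans for the lung multidisciplinary meeting, looking for nodularity, enlarged nodes and whether the original needle sampled the part that has grown.
2. Repeat the biopsy within the next few weeks, targeting the thickened, enhancing wall on contrast CT. This is the most direct way to settle it. After taking cores for histology, aspirate through the introducer before withdrawing. Send part unfixed for mycobacterial and fungal culture and the rest in formalin for a cell block, which can catch cancer that the cores miss. PET can help select a target, but both MAC and cancer take up FDG.
3. Request deeper levels and fungal stains on the existing cores, along with serum Aspergillus IgG and sputum mycobacterial cultures.
4. Continue MAC treatment meanwhile, confirming adherence and macrolide susceptibility.

If his emphysema makes another needle biopsy too risky, bronchoscopic sampling is an alternative. If repeat sampling is negative and the wall keeps growing, resection deserves discussion, lung function permitting. Significant hemoptysis needs emergency assessment.

For your project, record him as "MAC isolated, malignancy not excluded, final outcome pending", with the wall measurements and treatment dates. Keep the biopsy result separate from the final diagnosis, and count him as infection alone only after convincing pathology or sustained radiological improvement. Contact his consultant directly, as the growth may already have been attributed to MAC.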